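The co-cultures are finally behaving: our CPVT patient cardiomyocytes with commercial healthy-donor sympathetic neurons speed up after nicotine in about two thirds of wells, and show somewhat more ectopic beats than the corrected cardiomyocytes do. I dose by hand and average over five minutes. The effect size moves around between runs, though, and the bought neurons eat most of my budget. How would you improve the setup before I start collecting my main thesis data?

I'd fix the stimulus and readout first, because hand dosing and five-minute averages are probably blurring a brief response, and then tackle neuron supply.

1. Analyse beat by beat. Record two minutes of baseline and continue through dosing, using 10-second bins. Nicotinic receptors desensitise quickly, so the effect may sit in the first 30 seconds. Reanalyse existing recordings to choose your window, and count ectopics per 100 beats.
2. Standardise delivery. Use perfusion or an electronic multichannel pipette to give one prewarmed dose, piloting 10 and 30 µM, with matched vehicle wells. Add 100 nM atropine first if the cultures contain cholinergic neurons, which nicotine also activates. If timing still limits you, optogenetic stimulation gives repeatable bursts, at the cost of some setup.
3. Reduce failed wells. Fix the cell ratio, NGF and co-culture age, and stain responders and nonresponders for TH. Sparse fibres suggest a plating or survival problem, while good coverage suggests more maturation is needed. Finish with 1 µM isoprenaline to check the myocytes.
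4. Cut the neuron bill. Spot cells in small areas, pilot neuron to myocyte ratios of 1:5, 1:10 and 1:20, and reserve one lot. Bank cardiomyocytes in large batches too.
5. Make neurons from your patient and corrected iPSCs if you have over a year left, allowing three to six months. This could be the biggest scientific gain, since neurons also express RyR2. If your variant makes them hyperactive, as some KCNH2 variants can, healthy donor cells may understate the phenotype. That is uncertain for your line, so compare firing in patient and corrected neurons first. Testing all four neuron and myocyte pairings then shows which cell contributes what. Keep bought neurons as your benchmark and fallback.
6. Confirm the mechanism with nicotine on myocytes alone and on co-cultures given 1 µM propranolol or 100 µM hexamethonium. Ectopy that survives propranolol could still be neuronal, since nerves also release co-transmitters.

Then run three pilots with both genotypes on every plate, and lock the protocol, including a responder definition based on rate rather than ectopy. Score blind and size the main study by independent differentiations, using the pilot variance.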